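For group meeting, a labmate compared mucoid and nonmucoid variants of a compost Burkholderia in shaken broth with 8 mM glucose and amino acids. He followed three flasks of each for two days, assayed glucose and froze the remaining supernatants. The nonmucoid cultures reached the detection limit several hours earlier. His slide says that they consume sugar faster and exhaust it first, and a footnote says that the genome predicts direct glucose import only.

Neither conclusion follows from these readings. Burkholderia can convert glucose into gluconate, leave it in the broth and draw on it once glucose is scarce. The assay records that conversion as a loss although all six carbons remain. The footnote offers no protection, since this happens even when no glucose dehydrogenase has been assigned.

The hidden share can range from about a third to most of the glucose supplied and can differ between variants, enough to reverse his ranking. Those proportions have limited support and cannot serve as correction factors.

He should thaw the supernatants and assay gluconate enzymatically alongside glucose, including uninoculated broth and checking for 2-ketogluconate. Adding the three concentrations in mM gives the remaining pool, S. Net sugar carbon consumption in mmol/L is then 6 × [S(0) − S(t)].

The revised slide should show each compound and S beside growth. Consumption is evident when S falls beyond the variation among flasks, and exhaustion comes when S nears zero. For now, he can say only that glucose disappeared earlier in the nonmucoid cultures.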